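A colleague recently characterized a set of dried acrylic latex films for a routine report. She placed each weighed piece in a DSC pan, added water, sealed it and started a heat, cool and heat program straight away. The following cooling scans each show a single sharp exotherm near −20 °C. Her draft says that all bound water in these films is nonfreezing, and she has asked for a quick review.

These scans cannot yet support that conclusion. Dry film wetted in the pan can give a lone free-water peak even when the same material, properly hydrated, holds freezing bound water. The likely reason is that cycling gives water too little time to move inside. Her total bound water is also suspect and could be as little as half the soaked value.

She should weigh fresh dry pieces and keep them in excess deionized water for a week before sealing them, tracking the mass of spare pieces daily. She can then repeat her program at 5 °C/min between −60 and 60 °C and inspect the final cooling scan at roughly −40 to −50 °C. The heat released there, divided by her stated crystallization enthalpy, is the mass of freezing bound water. She should also recalculate total bound water as total minus free water and compare it with the weight gain.

This behavior is established for only a few similar acrylics, so hers may differ. If the peak is still missing, she should extend the immersion before reporting zero.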